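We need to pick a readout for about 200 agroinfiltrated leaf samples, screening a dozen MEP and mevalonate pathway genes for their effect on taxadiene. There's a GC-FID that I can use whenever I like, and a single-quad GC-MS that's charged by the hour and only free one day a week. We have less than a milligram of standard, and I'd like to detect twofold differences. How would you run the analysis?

Run everything on the GC-FID, but check the separation by GC-MS first. In benthamiana, HMGR, especially when truncated, raises a host compound that elutes just before taxadiene on HP-5ms and can fake a gain. It shares m/z 122 and 272, so monitoring those won't help. Otherwise, FID is stable, linear and usually sensitive enough at microgram per gram yields.

- First, run low and high producers, empty vector, and HMGR with and without synthase on both instruments. In full scans, look for the host compound's m/z 218, 203, 175 and 147. Integrate taxadiene's minor isomer consistently.
- Extract about 100 mg of frozen, ground leaf in 1 mL hexane containing 5 µg/mL nonadecane. Avoid drying down, which loses product.
- Inject 1 µL splitless on a 5% phenyl column, with the inlet at 250 °C. Start with 50 to 300 °C at 15 °C/min and hold to clear waxes. Slow the ramp or change column until mixed synthase-only and HMGR-only extracts resolve. Allow about a week.
- Make one calibration series, about 0.5 to 50 µg/mL, then use a pooled extract as your check every ten injections. This takes well under 100 µg of standard, and fold changes only need peak ratios per gram.

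Six to eight plants per gene should resolve twofold differences at a CV near 30%. Pair each treatment with the baseline mix on the same leaf, randomize injections and analyze log ratios. Repeat the hits independently, with full scans and controls lacking taxadiene synthase.

If the peak is weak or overlapped, try a silica cleanup, then GC-MS monitoring m/z 122 and 272 once it's resolved. Report merged peaks as undetermined. Remember that mevalonate genes may give no real gain unless the synthase and GGPP synthase are cytosolic.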